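A quick glance at an X-ray scattering curve can write off β-sheets that are really there. Certain peptide fibrils lack the customary 4.8 Å peak, perhaps because of how their strands pack, although infrared spectroscopy still finds the sheets.

Scabies slides invite a comparable error. Readers looking for intact mites and eggs pass over the fragments left by scraping and hatching, so infested patients can test negative. These cases share a logic rather than a mechanism: the criterion covers only some forms of the target.

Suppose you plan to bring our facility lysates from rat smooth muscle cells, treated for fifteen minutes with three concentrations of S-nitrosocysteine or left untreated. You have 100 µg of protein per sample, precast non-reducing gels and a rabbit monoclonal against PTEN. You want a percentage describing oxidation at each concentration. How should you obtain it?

Your treatment changes the very molecule that must be recognised, and changed targets can fall outside a narrow criterion. The epitope is your diagnostic peak, and oxidized PTEN your potential fragment. Adding up visible bands could make substantial oxidation seem slight.

Slide readers can learn new shapes, but an antibody cannot, so we recommend measuring what disappears. S-nitrosocysteine can generate PTEN that at least one monoclonal binds poorly, probably through epitope masking. Avoid oxidized/(oxidized + reduced). Normalize the reduced band to total protein and report its percentage loss from the untreated value.

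Remove any excess alkylator, then give matched aliquots vehicle, 20 mM DTT or 20 mM ascorbate for 30 minutes. DTT should restore the same signal at every concentration. No recovery with ascorbate supports a disulfide, provided your ascorbate works on a known S-nitrosothiol.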